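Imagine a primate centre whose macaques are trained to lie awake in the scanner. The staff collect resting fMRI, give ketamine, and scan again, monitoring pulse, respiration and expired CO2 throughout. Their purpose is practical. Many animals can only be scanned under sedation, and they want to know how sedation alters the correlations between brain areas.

Remember that two areas sharing an artefact look connected, and regressing out monitor traces cannot remove every artefact. In humans, ketamine can appear mainly to strengthen connections after physiological or tissue regression, yet mainly to weaken them after cleaning with independent component analysis, or ICA. We cannot assume macaques behave alike, so we check.

Decompose each run spatially and inspect the noise components yourself, awake and sedated. Now clean four ways, always including 24 motion terms: physiology, tissue signals, ICA noise, and ICA noise together with physiology. That last one is your main analysis. Each time, test the change in atanh(r) across animals, control the false discovery rate, and count both signs.

Perhaps you suspect that ICA just adds more regressors. Then randomise the phases of the ICA and physiological regressors until their absolute correlations with the originals drop below 0.1, and give them to the tissue model. If these meaningless regressors reproduce the ICA answer, suspect nonspecific signal loss.

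Trust agreement most. Where sedation disturbs physiology substantially, lean towards ICA, but show every version, because it can overclean.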